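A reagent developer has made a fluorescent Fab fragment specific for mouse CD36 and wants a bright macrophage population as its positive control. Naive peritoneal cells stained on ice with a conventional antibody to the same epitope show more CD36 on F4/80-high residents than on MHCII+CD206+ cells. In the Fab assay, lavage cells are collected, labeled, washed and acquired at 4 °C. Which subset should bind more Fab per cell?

Begin with what generates the signal. For a subset with S accessible receptors per cell, saturating antibody gives an intensity I = B + kS, where B is background and k depends on the reagent and instrument. Staining on ice therefore measures S(cold).

A second assay depends on the receptors present under its own conditions. Write that number as r × S(cold). The ratio of available receptor between residents and MHCII+ cells is then their cold ratio multiplied by r(resident)/r(MHCII+). Unequal values of r can overturn the order.

This matters for fatty acid uptake at 37 °C, where MHCII-high macrophages gain surface CD36 within 20 minutes. The small MHCII+CD206+ cells take up more BODIPY C16 despite weaker cold staining, although trafficking is not proven to be the cause. For that question, one measures uptake directly and takes guidance from CPT1A, mitochondrial potential and Cd36/Pparg transcripts.

Here, the cells remain at 4 °C and the endpoint is surface binding. Membrane traffic is largely arrested, and both reagents encounter the same receptor pool. Thus r is approximately one in both subsets, and the ordinary prediction holds.

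1. Gate live single cells into the two subsets, using Fc block for the conventional antibody.

2. Subtract each subset's fluorescence-minus-one background from its median CD36 intensity, leaving kS(cold).

3. Divide the resident value by the MHCII+CD206+ value within each mouse. The constant k cancels, giving the ratio of surface receptors.

4. Use this as the expected Fab ratio. With Fab in excess, both subsets should have about the same fraction of their receptors occupied.

5. Titrate the Fab on a separate aliquot, so that the two reagents do not compete for their epitope.

The residents should bind more Fab per cell and are the appropriate positive control.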